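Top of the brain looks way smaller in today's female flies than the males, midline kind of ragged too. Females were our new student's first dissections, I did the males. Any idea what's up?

My best bet is dissection damage. The top of the brain tears easily when the dorsal cuticle, ocelli and tracheae are pulled away, especially at the midline. Females do have a visibly thinner arch of neuropil above the central complex and a smaller pars intercerebralis region at the dorsal midline, but those local differences wouldn't leave a ragged edge. Since the student did all the females, you also can't separate sex from dissector in this batch.

Look through a few female brains slice by slice. Notches, loose flaps, gaps in the cell body rind or neuropil that ends abruptly mean tearing, particularly if the damage varies between brains and between sides. The fan-shaped body, which lies deeper, should look much the same as in your males.

If the surface is actually intact, check the mounting, since a tilted brain can look short on top and a squashed one can split at the midline. Compare landmarks and stack depths, then remount with spacers of about 0.2 mm. If the whole brain is shrivelled or stains poorly, suspect drying or a long wait before fixation. Keep brains submerged and get them into fix within about 20 minutes.

The quickest way to settle it is for each of you to dissect five males and five females from the same vial, with identical fixation and mounting. The dissecting scope may give you the answer before you stain. If the defect follows the student, it's technique. A smooth, symmetrical, thinner arch in both sets of females is normal. If your females are ragged too, check their genotype and section a few intact heads to see whether it's there before dissection.

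Watch the student do a couple, and check their forceps for bent tips. Have them remove the proboscis, grip the cuticle at the edges of the hole and peel it away in small pieces, leaving stubborn tracheae until after fixation. A few dozen practice flies usually help a lot.

I'd leave today's damaged brains out of any measurements and, from now on, split both sexes between you in coded tubes.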